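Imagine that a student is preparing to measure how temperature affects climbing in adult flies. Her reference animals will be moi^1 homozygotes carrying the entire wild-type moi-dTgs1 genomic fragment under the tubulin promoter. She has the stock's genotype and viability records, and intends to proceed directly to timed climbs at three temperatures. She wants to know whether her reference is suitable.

1. Rescued stocks are commonly accepted because they survive. When does that reasoning fail?

It fails when a mutation also depletes a second protein from the same transcript and the transgene does not replace it. In moi^1, dTgs1 drops to roughly half in larval brains. Flies given moi alone live, but they contract less often as larvae, and some have wing and ptilinum defects as adults.

2. Does that objection apply to her flies?

No. Her fragment contains both coding sequences in working form and is driven by the tubulin promoter. This is the construct known to restore dTgs1, improve larval movement and strongly reduce the adult defects. Its being wild type matters, because catalytically dead dTgs1 would leave most of the adult problem in place.

3. What should she do next?

She needs neither a new transgene nor an additional blot. She should match her groups for age and sex, as in any climbing assay, and run the temperature experiment with the stock she has.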